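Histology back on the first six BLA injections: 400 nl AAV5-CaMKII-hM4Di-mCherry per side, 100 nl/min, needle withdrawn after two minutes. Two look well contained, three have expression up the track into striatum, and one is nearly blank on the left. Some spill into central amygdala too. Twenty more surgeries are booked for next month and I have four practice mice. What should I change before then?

I'd cut the volume to about 200 nl, slow to 50 nl/min and wait ten minutes before withdrawing slowly over a minute or two. The track expression is most likely reflux from the short wait, and 400 nl is enough to spill out of a mouse BLA even when well placed. If you're using a metal needle, a pulled glass pipette with a 20 to 30 µm tip should reduce reflux further.

The nearly blank side was probably a clog or air bubble. Find the track in that brain: if it ends in the BLA, suspect delivery, and if it ends elsewhere, suspect targeting. Confirm a droplet at the tip before each descent, wipe it off, and watch the meniscus move during the injection.

Before changing coordinates, plot all twelve tip positions on the atlas. Central amygdala spill with well-centered tips points to volume, whereas tips that sit consistently medial or dorsal call for a 0.1 to 0.2 mm correction. Level the skull left to right as well as bregma to lambda, to within about 0.05 mm.

Use one practice mouse now with dye for a same-day check of placement. Inject the other three this week with your actual virus, 150 nl on one side and 250 nl on the other, because dye won't predict viral spread. Perfuse at three weeks and choose the smallest volume that covers most of the BLA. If that runs into your booked dates, I'd push back the first surgeries until you've seen the sections.

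If 150 nl still spills from a good placement, try 100 nl or dilute the virus two- to threefold. Don't count on the CaMKII promoter for containment, since it also expresses in striatal and central amygdala neurons. Set your exclusion criteria before running behavior, and allow for losing perhaps a quarter of the twenty, since each needs two good hits.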